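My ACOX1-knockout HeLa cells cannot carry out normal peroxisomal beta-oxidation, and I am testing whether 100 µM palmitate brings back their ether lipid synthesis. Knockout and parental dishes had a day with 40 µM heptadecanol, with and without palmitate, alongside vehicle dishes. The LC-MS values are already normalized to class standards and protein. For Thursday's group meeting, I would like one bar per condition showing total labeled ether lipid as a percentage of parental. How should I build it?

That total would understate the knockout's fold recovery and narrow the gap partly by shrinking the parental reference. Palmitate markedly reduces parental ether phosphatidylcholine (PC) labeling, while mutant PC stays flat even when ether phosphatidylethanolamine (PE) nearly recovers.

Draw two panels, subtracting the matched dishes without heptadecanol from every value. Lead with PE(O-39:7), reading rescue from its increase within the knockout and showing parental levels with and without palmitate. Put PC(O-37:4) second. Support for this behavior covers only one dose and duration, so check that your other labeled PE species agree.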